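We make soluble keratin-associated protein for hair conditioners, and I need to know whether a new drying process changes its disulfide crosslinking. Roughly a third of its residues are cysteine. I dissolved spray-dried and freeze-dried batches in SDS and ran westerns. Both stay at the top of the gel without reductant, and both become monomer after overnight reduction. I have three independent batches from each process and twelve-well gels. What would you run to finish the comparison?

I would run both materials through increasing amounts of reductant and look at where they are only partly dissociated. Your present conditions sit at the two extremes. Without reductant, a single bridge is enough to keep a chain in an aggregate, while overnight reduction releases even heavily bridged chains. Between those extremes, the less crosslinked powder should yield monomer more readily.

1. Dissolve one batch from each process without reductant, adding 100 mM N-ethylmaleimide to cap free thiols. This limits new bonding during handling. Should the unreduced samples now contain measurable monomer as well as oligomer, you can simply quantify them.
2. Otherwise, prepare aliquots in SDS sample buffer with final β-mercaptoethanol concentrations of 0, 1, 4, 10 and 30%, working in a fume hood. This range is a first guess. Keep the upper doses, because a standard few percent can fall well short with such a protein.
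3. Equalize protein concentration and time in buffer, and heat everything at 98°C for ten minutes. The extent of an unfinished reaction depends on all of these.
4. Load the ladder, the unreduced pair, a reductant-free blank to buffer against diffusion, and the four remaining pairs. Spend this first gel on doses and save replication for later.
5. Transfer the gel with its wells attached. Divide each lane's oligomer signal by the sum of its monomer, dimer and oligomer signals.
6. Verify that monomer grows as oligomer declines, and that the processes rank consistently wherever a mixture appears. Pick a dose giving both forms in your current process, and use it on all six batches.

A reproducibly higher fraction means that the powder resists reduction more strongly. That suggests heavier crosslinking, although it does not count bonds. Recheck the dose if you change how you dissolve the powder.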